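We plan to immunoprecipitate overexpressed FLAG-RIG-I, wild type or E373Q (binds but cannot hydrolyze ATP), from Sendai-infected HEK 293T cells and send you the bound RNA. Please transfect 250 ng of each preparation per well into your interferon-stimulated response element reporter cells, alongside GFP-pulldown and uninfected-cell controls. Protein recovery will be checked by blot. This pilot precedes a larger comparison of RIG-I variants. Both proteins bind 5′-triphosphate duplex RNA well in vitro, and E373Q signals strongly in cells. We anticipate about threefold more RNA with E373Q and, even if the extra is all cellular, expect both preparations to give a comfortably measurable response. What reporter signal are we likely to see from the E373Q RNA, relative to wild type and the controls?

I'm loading 250 ng of each preparation, so the reporter will measure stimulatory activity per unit mass. If E373Q recovers threefold more RNA and the extra is cellular, each well gets a third as much viral ligand as with wild type. That could still be comfortably measurable, but it assumes the mutant captures as much viral RNA as wild type does.

Do I have grounds for that? Both bind triphosphate duplexes in vitro, but a purified ligand faces little competition. In a cell, Sendai RNA competes with a vast excess of host RNA, including exposed ribosomal duplexes. Wild type uses ATP hydrolysis to release these poor ligands and keep sampling. E373Q should stay on them much longer, so much of it may be occupied before viral RNA accumulates. Host RNA could therefore replace viral RNA as well as add to it. Overexpression might leave some mutant free, but with millions of ribosomes per cell, I can't count on saturating the competitor. One third of the viral dose now looks optimistic.

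Does the mutant's strong signaling rescue the expectation? No, because being trapped on self RNA can itself explain that signaling. Once I transfect the extracted RNA, it meets the reporter cells' normal RIG-I, which should largely ignore it. Infection might generate some stimulatory host RNA, but I see no reason for the mutant to enrich it.

The blot will establish protein recovery without telling me what was bound. The uninfected E373Q sample is the more telling comparison, since it should carry much the same host RNA. A weak response would still leave dilution and displacement unresolved, so I'd keep an aliquot for Sendai defective-interfering RNA RT-qPCR, normalized to recovered protein, before using this assay to rank variants.

I expect infected wild-type RNA to give a clear response, and infected E373Q RNA to give much less, probably at or near the GFP and uninfected controls. I'll run the pilot on that expectation, without promising a measurable mutant signal.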